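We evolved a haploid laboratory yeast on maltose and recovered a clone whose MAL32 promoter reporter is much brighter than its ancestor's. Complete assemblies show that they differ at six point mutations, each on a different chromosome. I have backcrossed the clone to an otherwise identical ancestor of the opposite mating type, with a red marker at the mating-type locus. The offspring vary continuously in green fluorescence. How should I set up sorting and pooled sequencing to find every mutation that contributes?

Sporulate the hybrid once and sort those offspring directly.

Extra generations of unselected intercrossing are useful when linked alleles with opposing effects travel together and cancel, as can happen between divergent strains. Your six mutations lie on separate chromosomes, so they already assort independently. An effect a, paired with an effect b, appears as a + b(1 − 2R), and your recombinant fraction R is 0.5. The second term vanishes, leaving further meioses nothing to uncover.

1. Isolate spores and use the red marker to collect over a million haploids of one mating type.
2. Set aside an unsorted sample, and take another through a sort that ignores green fluorescence. These are your controls.
3. Correct the reporter signal for cell size and collect about 100,000 cells from each 5% tail.
4. If you can, regrow for about 20 hours and sort each pool again in its own direction. Doing this twice helps weak contributors stand out.
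5. Sequence both pools and both controls, and count ancestral and evolved reads at the six sites.
6. For each allele-by-pool table, calculate G = 2Σ O ln(O/E). Here O is an observed count, and E is its row total times its column total, divided by the grand total. Make G positive when the evolved allele is more frequent in the bright pool, and negative otherwise. Skip smoothing, because there are no neighboring variants to average.
7. Calculate the same statistic between the controls, and accept mutations whose shifts clearly exceed that background.
8. Repeat from an independent sporulation and require the same directions.

Even in divergent crosses, labs report mixed benefits from intercrossing, so test it against a single meiosis if you later map wild strains. For this cross, confirm your calls by rebuilding each candidate mutation in the ancestor and measuring its fluorescence.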